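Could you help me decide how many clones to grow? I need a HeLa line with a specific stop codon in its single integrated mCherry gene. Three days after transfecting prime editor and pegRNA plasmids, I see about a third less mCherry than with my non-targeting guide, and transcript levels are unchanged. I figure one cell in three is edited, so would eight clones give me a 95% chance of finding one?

Eight may be too few, because one in three is probably an overestimate. While it is present, the editor's nickase can reduce protein from unedited copies without changing their transcript levels. Establish the edited fraction before sizing the screen.

1. Repeat your two transfections alongside a third containing your pegRNA and Cas9 H840A without reverse transcriptase. Include any second nicking guide you use.
2. At 72 hours, measure normalized mCherry and harvest DNA. The fractional drop from the non-targeting group to the nickase group shows how much dimming needs no edit.
3. Deep-sequence the target in the pool you will clone. Let f be exact-edit reads divided by all aligned reads, and tally indels separately.
4. Grow at least ln(0.05)/ln(1 − f) clones, rounding up. This assumes one copy per cell and equal recovery of edited and unedited cells. If f were 0.15, you would need 19, and eight would leave you empty-handed about a quarter of the time.
5. Verify each candidate by sequencing, and confirm mCherry loss once the editor is gone.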